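Does a sample stay as it was until we measure it? In plasma kept for many months at −80°C, apolipoprotein F slips off the low-density lipoprotein particles that carried it. Assaying those particles then understates their original load. Whenever change can continue during a wait, the starting form is undercounted.

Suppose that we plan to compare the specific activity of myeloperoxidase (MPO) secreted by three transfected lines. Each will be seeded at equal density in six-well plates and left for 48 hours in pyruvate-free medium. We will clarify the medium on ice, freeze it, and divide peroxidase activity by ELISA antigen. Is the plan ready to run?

Here the wait comes before the freezer, since the first molecules secreted spend two days in warm medium. Active MPO, like the bound apolipoprotein, is the form that can dwindle. Cells and illuminated medium make hydrogen peroxide, which is known to inactivate MPO permanently while leaving it visible to the ELISA. The ratios will be low, by a different amount in each line.

Detached apolipoprotein can be found and added back into the total, but this loss must be prevented. Condition in complete, light-shielded medium with catalase, renewed daily. Titrate from about 0.5 µM to a dose at which every line's specific activity plateaus, and add 50 nM at collection. Because catalase also consumes the assay's peroxide, capture MPO on antibody-coated plates and wash before measuring activity.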